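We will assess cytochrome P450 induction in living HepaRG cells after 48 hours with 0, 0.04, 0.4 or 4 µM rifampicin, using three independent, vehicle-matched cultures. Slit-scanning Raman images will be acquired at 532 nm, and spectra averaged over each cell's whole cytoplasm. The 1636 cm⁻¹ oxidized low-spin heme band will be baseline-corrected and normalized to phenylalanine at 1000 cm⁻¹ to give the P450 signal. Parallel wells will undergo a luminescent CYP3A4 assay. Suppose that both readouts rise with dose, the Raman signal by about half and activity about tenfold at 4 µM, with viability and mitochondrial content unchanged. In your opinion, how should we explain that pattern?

The pattern is best explained by dose-dependent P450 induction, with the two assays measuring different pools. Rifampicin activates PXR and strongly induces CYP3A4, which the luminescent assay measures selectively. The Raman band includes all oxidized low-spin heme, much of it in proteins that change little. As a rough illustration, a tenfold rise in a component supplying 5–6% of the starting signal raises the total by about half.

Oxidized cytochrome c also scatters at 1636 cm⁻¹, but mitochondrial content and viability are unchanged, and cytochrome c in healthy cells is substantially reduced, so it is an unlikely source of the increase. The readouts agree, and their fold changes need not match.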